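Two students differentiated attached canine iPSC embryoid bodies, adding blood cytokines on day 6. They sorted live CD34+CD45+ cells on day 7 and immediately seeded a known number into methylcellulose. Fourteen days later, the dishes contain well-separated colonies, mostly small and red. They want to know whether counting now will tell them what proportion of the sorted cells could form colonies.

Each colony arises from a founder present at seeding, and methylcellulose keeps its descendants together. Colony number therefore records the input, even after the founders have matured. Delay causes trouble when dog progenitors are left in the differentiation culture, where double-positive cells can vanish by day 9 while floating cells increase. These were collected on day 7, within their window, so the following fortnight simply let them reveal their potential. Count now, and calculate colony-forming efficiency as 100 × colonies ÷ cells seeded. That gives the percentage able to form colonies under these conditions.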